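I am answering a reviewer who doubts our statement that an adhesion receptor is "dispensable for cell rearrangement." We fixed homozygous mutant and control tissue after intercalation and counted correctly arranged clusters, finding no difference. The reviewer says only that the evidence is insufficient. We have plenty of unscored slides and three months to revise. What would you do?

The natural response is to score more slides, but they all share one limitation: every mutant cell has mutant neighbors. If junctions compete through relative adhesion, loss throughout the tissue may leave the outcome intact.

Use the three months to induce small, labeled clones of your existing allele. Genotype each cluster's cells by their marker, including the cells bordering it, where the receptor could also act. Build a table with separate rows for mutant cells that lose contact, gain contact, or enclose the cluster, split by whether one or both partners are mutant. Resist merging rows, because the defect may be confined to a few.

At your usual endpoint, count retained junctions, four-way stalls, and missorted clusters as defective, and divide by each row's total. Include internal wild-type clusters and your homozygotes for comparison.

If well-sampled rows all look normal, your claim is much stronger. If particular mixtures fail, report sensitivity to an imposed imbalance. If time runs out, say that rearrangement tolerates uniform loss and that differences between neighbors remain unexamined.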